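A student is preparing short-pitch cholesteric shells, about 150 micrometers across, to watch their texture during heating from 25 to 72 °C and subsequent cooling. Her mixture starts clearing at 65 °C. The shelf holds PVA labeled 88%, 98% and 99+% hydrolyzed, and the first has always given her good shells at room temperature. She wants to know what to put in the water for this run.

A shell counted at the end of a thermal cycle has survived production, heating and the return of order. We can therefore write the surviving fraction as S = P × H × C, where each factor is the fraction surviving that stage among those entering it.

Room-temperature experience reveals only P, which favors surface-active 88% PVA. Inspection while hot adds H. Neither reveals C, which can approach zero within seconds for 80–89% grades at 5 wt%, whatever their chain length. Returning order may expel acetate groups and leave bare interface, although that explanation is untested.

Because 72 °C exceeds her clearing onset, C governs the choice. She should dissolve at least 98% hydrolyzed PVA at 90–95 °C and use 5 wt% in both aqueous phases. This also largely removes the anchoring change near clearing, and 99+% removes it entirely. Cooled survivors will still show irregular fans.

The evidence is qualitative and covers one mixture family, so she should first count a small sample, approach clearing at 0.3 K/min, film the cooling and recount.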